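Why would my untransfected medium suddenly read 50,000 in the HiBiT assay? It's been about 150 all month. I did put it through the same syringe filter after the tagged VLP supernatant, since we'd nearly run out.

It's almost certainly carryover from the filter. A syringe filter retains some liquid, and tagged VLPs and free protein wash out into whatever follows. If your supernatant reads in the millions, a percent or so is enough to give 50,000.

To confirm, read unfiltered untransfected medium, the suspect filtrate and fresh medium, all well away from bright wells.

- If only the filtrate is high, it was the filter or a shared syringe. Discard that aliquot.
- If all three are now near 150, the original well probably caught a splash or light from a bright neighbour.
- If the unfiltered medium is also high, suspect a contaminated culture or tube. If fresh medium is high too, try new reagent and a new bottle of medium.

Your VLP sample should be fine, since it went through first. Just don't subtract the 50,000 as background, and redo any calculations that used it. Any cells treated with that filtrate aren't a valid negative control either.

Until more filters arrive, put the control through first, or clarify both samples by spinning at about 2,000 × g for 10 minutes. Rinsing a used filter won't reliably clear it, and different tagged preps shouldn't share one.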